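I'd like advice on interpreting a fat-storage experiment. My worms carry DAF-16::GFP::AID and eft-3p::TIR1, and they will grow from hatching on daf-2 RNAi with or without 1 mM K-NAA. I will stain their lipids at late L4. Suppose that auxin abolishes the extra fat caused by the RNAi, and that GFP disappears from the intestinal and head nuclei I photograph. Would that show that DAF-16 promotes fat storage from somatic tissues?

It would show that the extra fat needs DAF-16, but it would leave the tissue open. Under these conditions, eft-3p::TIR1 can remove DAF-16 almost completely from the germ line too. Weak germline expression of TIR1 is the likely explanation, although an indirect effect of somatic depletion is possible. Either way, pictures of the head and intestine cannot settle your question.

Results differ between labs, so look at your own animals. Image late L4 germ cells after the same RNAi, with and without K-NAA. Include tagged worms lacking TIR1, since the driver can cause partial loss even without auxin. Subtract background measured in worms without the GFP tag.

If germline DAF-16 is preserved, keep your driver and publish that measurement with the staining. If it is reduced or too faint to judge, repeat the assay with germline sun-1p::TIR1 and intestinal ges-1p::TIR1 under identical exposure. Verify that the first depletes germ cells and the second spares them. Claim somatic action only when the fat phenotype appears with germline DAF-16 measurably intact.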